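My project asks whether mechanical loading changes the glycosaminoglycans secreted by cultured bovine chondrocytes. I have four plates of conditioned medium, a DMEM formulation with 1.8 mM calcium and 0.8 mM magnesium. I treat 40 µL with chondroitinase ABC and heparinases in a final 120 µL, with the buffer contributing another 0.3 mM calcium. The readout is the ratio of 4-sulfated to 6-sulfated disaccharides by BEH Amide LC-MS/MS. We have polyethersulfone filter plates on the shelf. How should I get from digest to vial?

Start by pipetting 6.3 µL of 50 mM EDTA into each finished digest, calibrator and blank, for 2.5 mM final. Your ratio depends on separating two isomers, and BEH Amide can lose that ability rapidly when digests carry unchelated calcium. Heat alone would end the reaction while leaving that risk untouched.

Your calcium comes to 0.3 + 1.8 × 40/120 = 0.9 mM, and magnesium adds about 0.3 mM, so the chelator is in roughly twofold excess.

Next, give the sealed plates 10 minutes at 95 °C and 5 minutes at about 3,400 × g. Leave the polyethersulfone on the shelf, because it can bleed PEG-like contaminants, as can polypropylene filter plates. Pass the supernatant through 30 kDa regenerated cellulose with a second identical spin, and dilute with one volume of acetonitrile in glass.

This precaution comes from a single laboratory, and its mechanism is unproven. Validate it for culture medium by tracking the isomer pair in a recurring pool and checking on a spare column how much signal EDTA costs you.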